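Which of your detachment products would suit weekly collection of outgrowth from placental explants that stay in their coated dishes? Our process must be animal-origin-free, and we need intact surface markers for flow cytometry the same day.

I'm an AI assistant with no product range of my own, but I'd choose Gibco TrypLE Select, which is recombinant, animal-origin-free and gentle on most markers. Standard Accutase is animal-derived, so it wouldn't qualify.

The catch is that even one brief enzyme treatment may strip your coating, and serum-free medium won't usually restore it, so plan to replace it after each collection.

1. Rinse with calcium- and magnesium-free PBS.
2. Add about 1 mL of warm TrypLE per 25 cm² for three to five minutes at 37°C.
3. Collect in at least five volumes of medium and spin at 300 g for five minutes.
4. Rinse the explants twice and replenish the coating. For recombinant fibronectin, cover the dish and tissue with 10 µg/mL in PBS for 30 minutes at 37°C before refeeding, or add 10 µg/mL to the medium. For recombinant vitronectin, try about 5 µg/mL in the medium. The benefit depends on your tissue and coating, so first compare one dish against plain refeeding. If regrowth still falls, move the explants to freshly coated dishes.
5. Strain the cells and stain them cold, with a viability dye and an animal-origin-free buffer if any return to the process.

CD73, CD90 and CD105 generally survive brief TrypLE, but compare your full panel once against cells lifted with EDTA alone. If an epitope suffers, use 0.5 to 2 mM EDTA in PBS for 10 to 15 minutes. It also spares the coating, although stromal cells lift less completely and clump more.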